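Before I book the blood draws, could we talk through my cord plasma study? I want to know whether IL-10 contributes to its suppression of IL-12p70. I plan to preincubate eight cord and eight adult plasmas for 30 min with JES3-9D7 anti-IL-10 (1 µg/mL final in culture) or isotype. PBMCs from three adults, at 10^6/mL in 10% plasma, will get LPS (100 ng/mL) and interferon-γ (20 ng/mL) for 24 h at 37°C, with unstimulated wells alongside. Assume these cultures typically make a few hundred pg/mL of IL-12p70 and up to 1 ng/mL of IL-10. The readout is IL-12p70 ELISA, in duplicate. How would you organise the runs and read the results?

The first thing I'd check is whether there is enough antibody, since incomplete neutralisation could hide a contribution. At 1 µg/mL, IgG is about 7 nM, while 1 ng/mL of IL-10 dimer is about 0.03 nM. That is a roughly 250-fold excess of an established neutralising clone, and it stays in the well to capture newly secreted IL-10. Plasma IL-10, diluted tenfold, should add little. Even several times your expected production would leave ample excess, so I wouldn't change the dose.

The other issue is that LPS-stimulated PBMCs restrain their own IL-12 through IL-10. Blocking it will probably raise IL-12p70 with both plasma types, so a rise with cord plasma alone doesn't answer your question. Your adult plasma arms supply the comparison you need.

I'd run one PBMC donor at a time against all sixteen plasmas, using a fresh aliquot for each run. With two antibodies, with and without stimulation, that makes 64 conditions per donor, or 128 ELISA wells in duplicate, plus standards. Keep each antibody and isotype pair on the same plate, balance cord and adult samples across plates, and save supernatant in case the blocked samples need diluting.

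For each plasma, calculate the anti-IL-10 to isotype fold change within each donor, average the log values across donors, and compare the eight cord values with the eight adult values. A larger rise with cord plasma, narrowing the cord-to-adult gap, means that IL-10 contributes, and closing the gap means that it accounts for most of the suppression. Similar fold rises with the gap intact point to suppression largely independent of IL-10. A positive result would cover both IL-10 carried in the plasma and IL-10 induced in culture. You can book the draws with the design as it stands.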